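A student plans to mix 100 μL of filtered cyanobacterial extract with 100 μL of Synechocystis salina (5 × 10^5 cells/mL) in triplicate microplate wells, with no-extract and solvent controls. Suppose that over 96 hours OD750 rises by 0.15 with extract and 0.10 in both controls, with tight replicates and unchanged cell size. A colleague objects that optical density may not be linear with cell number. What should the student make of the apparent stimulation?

The objection turns on what nonlinearity could do to this comparison. Optical density at 750 nm mainly measures scattering, with little contribution from photosynthetic pigments. In dense suspensions, multiple scattering makes each additional cell contribute less signal, but the reading still rises with cell number. Wells that start with the same inoculum and contain cells of the same size lie on essentially the same curve, so curvature cannot turn equal growth into unequal readings. If anything, it would understate the stimulation.

Its likely size is also small. The cultures start at 2.5 × 10^5 cells/mL after mixing, and rises of 0.10 to 0.15 should leave them in the range where plate readings are approximately proportional to biomass. Unchanged cell size removes the main reason that scattering per cell might differ between treatments.

A separate possibility is that the extract itself contributes signal. Any constant colour or turbidity drops out when the rise is calculated, so it would have to develop 0.05 units of new turbidity during incubation. That would be a substantial precipitate or contamination, which is unlikely to appear so evenly from a filtered extract and should be evident when the cells are examined for size. An extract-only well would confirm this cheaply.

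The student should therefore accept the stimulation as real under these conditions. The extract produced about 50% more net increase in optical density, and approximately that much more new biomass, over 96 hours, while the matching controls show that the solvent is not responsible. This does not mean a 50% higher specific growth rate, which must be calculated from the logarithm of blank-corrected final over initial density. Nor does it identify the cause, which could be nutritional or a specific active compound. A dilution series of the culture would answer the colleague, but is unlikely to change the conclusion.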